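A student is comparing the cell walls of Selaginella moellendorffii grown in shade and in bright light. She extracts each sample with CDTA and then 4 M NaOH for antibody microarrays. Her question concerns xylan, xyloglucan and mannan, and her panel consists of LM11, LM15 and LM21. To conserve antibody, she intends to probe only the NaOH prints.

**Question 1. When does the customary pairing of antibodies and extracts mislead in a spikemoss?**

It misleads when pectin is sought only in CDTA. Spikemoss homogalacturonan, galactan and arabinan epitopes emerge mainly in NaOH, so their antibodies must be used on that extract. This includes JIM5, which can still bind after the alkali treatment.

**Question 2. Does that require her to change her plan?**

No. All three of her targets are hemicelluloses, and in this spikemoss their signals lie almost entirely in NaOH, as convention predicts. Probing the CDTA prints would use up antibody and add very little. She should go ahead with NaOH alone.

**Question 3. How should she compare the two light treatments?**

She should probe replicate samples from both treatments together, subtract background and choose unsaturated spots representing the same starting wall mass. For each antibody, she can then divide the mean bright-light signal by the mean shade signal and report the variation among plants. The ratio is a semi-quantitative comparison of extractable epitope, and should not be presented as polymer mass.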